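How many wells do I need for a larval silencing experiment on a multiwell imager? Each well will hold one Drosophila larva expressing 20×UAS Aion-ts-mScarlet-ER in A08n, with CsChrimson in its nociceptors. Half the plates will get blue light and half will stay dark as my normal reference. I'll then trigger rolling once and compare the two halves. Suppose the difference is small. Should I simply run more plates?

The difference between your plates arises from how much response blue light has left to remove. Enhanced Aion at 20×UAS depresses larval nociceptive behaviour before activation, so your dark reference can already be low, and more wells won't fix that. Only one behavioural assay in A08n supports this, but it is the one you're using. Switch to 5×UAS, which suffices for inhibition after blue light. Include identically reared larvae lacking only Aion to show the normal response, and record rolling on every plate before any of them receives the activating light.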